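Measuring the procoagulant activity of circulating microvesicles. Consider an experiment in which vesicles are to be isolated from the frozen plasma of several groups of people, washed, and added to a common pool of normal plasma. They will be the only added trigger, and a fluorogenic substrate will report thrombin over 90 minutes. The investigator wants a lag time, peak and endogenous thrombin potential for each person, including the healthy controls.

In untreated pooled plasma, healthy donors' vesicles mostly give curves that fail to return to baseline, even without corn trypsin inhibitor (CTI). Such curves yield no thrombin potential and overestimate the peak, and lag times beyond about 20 minutes repeat poorly. Discarding them biases the comparison.

Why are the curves so sluggish? The pool's own tissue factor pathway inhibitor (TFPI) damps the weak trigger. Blocking it shortens lag times and, provided CTI is absent, gives complete curves. What starts the reaction is less certain, since the vesicles might initiate it themselves or their phospholipid might amplify background contact activation. The choice of conditions does not depend on settling this.

Prepare CTI-free plasma in tubes that cause little contact activation, and incubate it with inhibitory anti-human TFPI antibody. One directed against the C-terminus works at 100 µg/mL for 15 minutes at 37°C. Add no phospholipid, which shrinks or erases group differences. Confirm that a vesicle-free blank in this plasma stays flat while the weakest sample finishes, then use the same treated plasma for all samples and calibrators.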